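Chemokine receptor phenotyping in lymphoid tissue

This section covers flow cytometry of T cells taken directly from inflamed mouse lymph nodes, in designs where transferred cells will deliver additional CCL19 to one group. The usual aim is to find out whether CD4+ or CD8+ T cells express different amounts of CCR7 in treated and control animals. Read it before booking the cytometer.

1. Divide every sample, because bound CCL19 masks CCR7 here, making dim staining resemble reduced expression.
2. Acid-wash one portion, which largely removes the group difference. Use 0.2 M acetic acid with NaCl (confirm the conventional 0.5 M against a stripping protocol), initially trying 15–60 seconds on ice.
3. Mock-wash the other at neutral pH. Results differ between labs, and this pairing checks the effect in ours.
4. Neutralize, Fc-block and stain identically, so the portions are comparable.
5. Report both CCR7-positive percentages, concluding masking when only acid moves treated samples toward controls.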